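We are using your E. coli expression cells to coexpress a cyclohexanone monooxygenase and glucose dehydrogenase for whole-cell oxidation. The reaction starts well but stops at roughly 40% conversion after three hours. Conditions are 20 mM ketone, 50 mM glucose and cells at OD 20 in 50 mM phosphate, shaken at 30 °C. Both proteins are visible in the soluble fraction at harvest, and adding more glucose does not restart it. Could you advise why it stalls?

The likeliest cause is a pH drop. Glucose dehydrogenase produces gluconic acid, and dense E. coli also turns glucose into acetate and other acids, which together can overwhelm 50 mM phosphate. The monooxygenase prefers alkaline conditions, so measure the pH of a stalled reaction first. If it is below about 7, use 200 mM phosphate at pH 8 and hold it at 7.5 to 8 with NaOH.

Next is monooxygenase inactivation. The common Acinetobacter enzyme can lose activity within hours at 30 °C, and a soluble band does not show that it is active. Run at 20 to 25 °C, or use a stabilised variant. Fill baffled flasks to only 10%, since respiration competes for oxygen.

The other candidates are NADP loss from leaky cells and inhibition by ketone or product. To distinguish them, readjust a stalled reaction to pH 8 and split it four ways, adding nothing, 0.2 mM NADP, fresh cells, or fresh reaction mixture after pelleting. Recovery with pH alone confirms acidification, while recovery with NADP means you should supplement it. If only fresh cells work, the catalyst has died. If only replacing the liquid works, suspect inhibition, and feed ketone in 5 mM portions with an adsorbent resin present.

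Check that ketone plus product still totals 20 mM, too. Evaporation or lactone hydrolysis can look like a stall if you measure only product.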